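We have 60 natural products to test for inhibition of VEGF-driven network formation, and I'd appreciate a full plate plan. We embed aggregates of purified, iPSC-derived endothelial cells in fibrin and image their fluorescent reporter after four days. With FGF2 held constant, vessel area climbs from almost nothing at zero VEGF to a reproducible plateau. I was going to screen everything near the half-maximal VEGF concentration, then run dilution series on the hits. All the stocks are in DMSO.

Your design suits these cells. Screening both with and without growth factors matters when pluripotent spheroids produce endothelial and mural cells together and form networks either way, by routes that respond differently to drugs. You start with purified endothelium, which makes almost no network without VEGF. There is no unsupplemented network to screen, and your titration gives a real half-maximal dose.

1. Fix VEGF near that dose and keep FGF2 at the level used in the titration. Use the same reagent lots throughout.
2. Standardise aggregate size, aggregates per gel and cell passage. Keep your established fibrin recipe.
3. Run a control plate with vehicle, no-VEGF wells and a known VEGF receptor inhibitor. Check that vehicle wells separate clearly from the other two. If the window is narrow, move VEGF somewhat higher on the slope.
4. Test each product at one concentration in replicate wells, with equal DMSO everywhere. Randomise positions and repeat all three controls on every plate.
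5. Image on day 4 with fixed settings. Measure vessel area, branch count and mean branch length. Look through the images as well, because rounded cells and fluorescent natural products can give signal without vessels.
6. Calculate the remaining response as (treated area − no-VEGF area)/(vehicle area − no-VEGF area), using control means from that plate.
7. Apply a threshold chosen in advance from control variability, such as three standard deviations below the vehicle mean.
8. Retest hits as dilution series with cells from independent differentiations, and fit IC50 values.
9. Run a viability assay at the same concentrations, including a non-endothelial cell type, to identify broadly toxic products.

Prioritise products that reproducibly reduce networks at concentrations below those causing general toxicity, and report the VEGF concentration with their potencies.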